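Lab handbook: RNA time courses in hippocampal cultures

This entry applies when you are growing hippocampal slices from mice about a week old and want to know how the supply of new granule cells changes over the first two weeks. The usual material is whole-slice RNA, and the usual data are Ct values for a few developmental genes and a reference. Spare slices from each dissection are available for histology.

1. Assay DCX, adding Hes5 if RNA permits, and do not rely on NeuroD1. Although stage-specific in vivo, NeuroD1 can look unchanged in slice RNA for two weeks while about nine-tenths of granule cell production disappears. This choice matters most.

2. Collect four to six slices per sample at cutting and around days 1, 3, 7 and 15. The fall comes early, so a baseline taken after recovery hides most of it.

3. Report 100 × 2^−(ΔCt − mean day 0 ΔCt), where ΔCt is target minus reference Ct. In untreated slices, DCX and Hes5 should be near half by day 3 and at 20–30% later. These are not production rates, because neuron output falls further.

4. Check against cells, since the evidence for those values is narrow. Give spare slices 48 hours of BrdU from day 0 or 7, wait 14 days, and count BrdU/Prox1 cells per dentate area. Drop any marker that holds steady as counts fall.

5. Repeat that check for every treatment, because anti-inflammatory drugs can make DCX disagree with cellular readouts.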